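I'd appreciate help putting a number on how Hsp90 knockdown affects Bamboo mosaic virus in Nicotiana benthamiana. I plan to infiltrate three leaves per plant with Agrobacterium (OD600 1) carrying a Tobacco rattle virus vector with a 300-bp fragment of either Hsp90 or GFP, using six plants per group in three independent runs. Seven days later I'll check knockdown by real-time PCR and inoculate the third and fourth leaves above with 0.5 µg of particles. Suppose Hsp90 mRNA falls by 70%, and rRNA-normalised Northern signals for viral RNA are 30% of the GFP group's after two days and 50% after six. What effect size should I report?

The measured ratios correspond to about 3.3-fold less viral RNA at two days and 2-fold less at six, so the question is whether anything distorts them.

Agrobacterium and Tobacco rattle virus could each induce defences or compete with the challenge virus. However, the GFP plants receive the same bacterial dose and the same vector with an equally sized insert, so that burden is present on both sides of the ratio. To mimic the result, a difference between the vectors' loads would itself have to suppress Bamboo mosaic virus two- to threefold. Nothing here suggests that, and the challenged leaves were not themselves infiltrated.

Leftover inoculum could contribute to the early signal. At roughly 5% RNA, 0.5 µg of particles supplies about 25 ng, only part of which stays on the leaf. A productive infection probably yields hundreds of nanograms to micrograms per leaf by two days, so carryover should be minor. It would also push the ratio towards one, slightly understating the effect. Subgenomic bands on the blot would confirm new synthesis.

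Accumulation may also slow in the controls by six days, allowing the silenced leaves to catch up. A rise from 0.3 to 0.5 needs only about 1.7-fold more relative growth over four days, which is quite plausible. Both ratios would remain valid, provided the blot is not saturated, but they should not be averaged.

The result to report is that a 70% reduction in Hsp90 mRNA lowered viral RNA in inoculated leaves by about 70% at two days and 50% at six days, relative to the GFP-vector control. Each estimate should carry a confidence interval from the log ratios of the three runs. These figures describe accumulation under partial knockdown, and do not by themselves measure replication rate or distinguish a direct role for Hsp90 from its wider effects on the leaf.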